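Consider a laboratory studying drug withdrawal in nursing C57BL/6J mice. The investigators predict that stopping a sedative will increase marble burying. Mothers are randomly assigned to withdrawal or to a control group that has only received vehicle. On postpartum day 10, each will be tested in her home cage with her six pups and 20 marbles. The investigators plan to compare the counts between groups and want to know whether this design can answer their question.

Mothers of this strain bury very little when their pups are present, typically about one marble in 20. This defeats an experiment on a treatment expected to lower burying, because control counts have almost no distance to fall. Such experiments require removal of the litter.

Here the prediction is an increase. A low control count leaves nearly the whole scale available, so the pups can stay and the planned design is suitable.

Use the same bedding depth, handling and time of day for both groups. After 20 minutes, have an observer who is unaware of treatment count the marbles that are at least two-thirds covered. Treat each dam as one observation, and compare groups with a method that tolerates many zeros, such as a permutation test. For 80% power, a starting estimate is 16 × (SD / expected difference)² dams per group, bearing in mind that counts may spread more as they rise. Measure activity to help interpret any change, and report the result as burying with pups present.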